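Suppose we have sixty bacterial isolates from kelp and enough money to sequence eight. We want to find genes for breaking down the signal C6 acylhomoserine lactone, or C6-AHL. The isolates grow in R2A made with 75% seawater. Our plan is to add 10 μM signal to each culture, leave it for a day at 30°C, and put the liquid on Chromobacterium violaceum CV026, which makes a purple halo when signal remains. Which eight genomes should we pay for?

That choice depends on what a missing halo means. Seawater R2A, like seawater casamino acids medium, can abolish the CV026 response after a day with no bacteria in it at all. Follow this plan and all sixty isolates could look active, leaving you to pick genomes blindly.

So use the R2A for growth, and get rid of it before the signal goes in. Pellet each 24-hour culture, remove the medium, and resuspend the cells in 0.5 mL of 1× phosphate-buffered saline, or PBS, containing 10 μM C6-AHL. Shake overnight at 30°C and test the supernatant on CV026.

Now, the tube you read first is the one with PBS and signal but no cells, handled just like the others. It must give a strong halo. If it doesn't, check your stock, buffer and biosensor, and start again.

This procedure does find real degraders. It also discards any enzyme already secreted, so keep the negatives in your freezer. Take the isolates that lose the halo in buffer, confirm their activity, and choose your genomes from those.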